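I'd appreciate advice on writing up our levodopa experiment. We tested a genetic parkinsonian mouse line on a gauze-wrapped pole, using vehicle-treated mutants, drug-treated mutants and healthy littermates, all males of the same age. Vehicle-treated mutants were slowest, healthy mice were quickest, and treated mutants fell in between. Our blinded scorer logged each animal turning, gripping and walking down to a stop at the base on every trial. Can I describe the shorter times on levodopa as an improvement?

Compare treated with vehicle-treated mutants directly, using one mean time per mouse and a two-sided test, and give the difference with its confidence interval. If that supports a reduction, you can call it improved pole performance.

A shorter time becomes doubtful when impaired animals outrun healthy ones or gain speed while making more errors. That can happen in BACHD mice between 2 and 12 months and in young N171-82Q mice, which can get down early despite poor rotarod performance, perhaps through sliding or failed braking. Your scorer's log settles the matter, because every mouse walked down and stopped under control. Slowness is also the expected deficit in parkinsonian mice, and treatment moved yours toward normal.

Keep all the trials, plot the three groups together, and mention in the legend that no animal slid or fell. Published directions on this task are mixed, so show the comparison between vehicle-treated mutants and healthy mice as the check for your apparatus, and repeat it if you change line or age. Your present interpretation can stand.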